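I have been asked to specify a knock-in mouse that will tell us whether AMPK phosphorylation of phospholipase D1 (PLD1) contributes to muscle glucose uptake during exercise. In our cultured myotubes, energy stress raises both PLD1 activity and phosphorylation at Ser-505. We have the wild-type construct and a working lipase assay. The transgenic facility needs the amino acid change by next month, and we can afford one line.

What does this mouse need? Its PLD1 must lose the site but work normally at rest. My reflex is alanine, the closest match to serine, but S505A reportedly abolishes basal lipase activity. I could end up with a functional knockout and blame all its defects on missing phosphorylation. Glutamine blocks phosphorylation here while preserving basal activity, so S505Q is my candidate. The evidence is thin and the alanine failure is unexplained, so I will check in cells before ordering.

First, I will confirm the residue numbering in mouse PLD1 and build the glutamine mutant. If this were an untested site, I would build alanine and glutamine together and let the assay decide.

Second, I will measure unstimulated activity with mutant (M), wild type (W) and empty vector (V), matching expression of the constructs. The fraction retained is (M − V)/(W − V). Without that subtraction, native PLD could make a dead mutant look alive. If background dominates, I will silence endogenous PLD1 and use resistant constructs.

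Third, I will decide before seeing stimulated results. The whole mouse depends on this step. I want a fraction near one, within replicate variation, and will reject one near zero. If no substitution passes, I will not order. Should resting activity itself need the phosphate, every non-phosphorylatable residue would lower it, and this selection rule would not apply.

Fourth, I will compare mutant and wild type with and without energy stress, recording absolute activities and fold changes. A normal baseline with a lost rise implicates the site, provided AMPK still activates and the mutant's phosphorylation falls.

Finally, I will add catalytically inactive PLD1 to see what complete loss of function does to glucose uptake. My candidate should instead resemble wild type at rest. I will also try S505E, which may mimic phosphorylation. Then I can write to the facility.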